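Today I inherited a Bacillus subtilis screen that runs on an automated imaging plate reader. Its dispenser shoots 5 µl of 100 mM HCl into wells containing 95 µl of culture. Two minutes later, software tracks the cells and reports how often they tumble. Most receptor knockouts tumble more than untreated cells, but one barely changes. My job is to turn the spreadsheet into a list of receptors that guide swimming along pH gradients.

I should move these strains to a microscope and film their first seconds beside a tiny, continuous acid source. The dispenser leaves 5 mM added acid throughout each well, so the spreadsheet describes tumbling at a new background pH. It cannot show direction, and the unresponsive knockout might escape a local source normally. Rescuing the gene, dispensing salt or buffering away the effect would leave that ambiguity intact.

My setup will be a microinjection needle releasing 50 mM HCl at around 0.4 picoliters per minute into 270 µl, which leaves bulk pH alone. Recordings will run at 30 frames per second, covering five seconds before entry and 20 afterward. A swimming strain without chemotaxis must stay evenly spread, or I may be pushing cells.

I will subtract background, project 0.2-second blocks, count elongated tracks near the tip and plot 100 × count / mean baseline count. With three or more movies each, I can test the strain-by-time interaction by repeated-measures ANOVA.

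Multiple knockouts belong in the panel too, since normal escape can conceal redundancy. Even abolished escape would not prove direct proton detection.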